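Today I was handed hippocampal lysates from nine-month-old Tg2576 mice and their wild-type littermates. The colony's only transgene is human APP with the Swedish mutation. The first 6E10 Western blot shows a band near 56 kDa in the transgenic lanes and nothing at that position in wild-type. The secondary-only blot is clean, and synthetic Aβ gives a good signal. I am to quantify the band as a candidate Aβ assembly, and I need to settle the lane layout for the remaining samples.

Do I need any other mouse line? In animals carrying both human APP and human tau, I would add a tau-only transgenic, because such lysate can give a 6E10 band near 55 kDa, possibly through cross-reaction with tau. These mice have no human tau, so that concern does not apply and wild-type littermates are the right comparison. I will keep the wild-type, synthetic Aβ and secondary-only controls, quantify the band against total protein, and do the usual checks with Aβ end-specific antibodies to distinguish an assembly from an APP fragment.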